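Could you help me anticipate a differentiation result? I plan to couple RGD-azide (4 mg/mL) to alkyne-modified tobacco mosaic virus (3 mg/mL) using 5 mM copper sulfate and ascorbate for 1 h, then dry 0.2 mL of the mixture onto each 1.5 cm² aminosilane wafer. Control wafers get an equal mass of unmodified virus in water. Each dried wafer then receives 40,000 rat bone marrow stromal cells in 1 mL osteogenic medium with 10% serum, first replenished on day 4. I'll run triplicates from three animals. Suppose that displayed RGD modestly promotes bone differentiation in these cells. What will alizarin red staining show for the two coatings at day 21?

Drying a coating onto a wafer works for purified protein or virus in water, because evaporation leaves only the intended material. The control meets that condition. The RGD sample is a crude reaction mixture, and with no purification or rinse, all its nonvolatile ingredients enter the culture.

Copper is the main concern. Drying 0.2 mL of 5 mM solution deposits 1 µmol, about 64 µg, which gives up to 1 mM in 1 mL of medium. Toxicity over several days typically begins at very roughly 0.1 to a few tenths of a millimolar. Serum binds some copper, but 10% serum supplies only about 0.04 to 0.06 mM albumin. Some copper may remain precipitated or bound to the coating, but the cells settle directly on that deposit, and ascorbate in the osteogenic medium promotes copper-driven peroxide formation. Around 90% would need to remain unavailable to approach a tolerable dose, which is unlikely. Changing the medium on day 4 comes too late.

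Free peptide adds a second problem. Each wafer receives 0.8 mg of RGD-azide, roughly 1 to 2 µmol, against only about 0.035 µmol of coat protein subunits. Nearly all of it therefore remains uncoupled, giving a millimolar concentration that can compete for integrins and inhibit attachment.

The RGD wafers will most likely carry few surviving cells and show little or no alizarin red staining at day 21, while the unmodified virus wafers should support growth and mineralisation. This reversal would reflect reagent carryover and conceal the modest benefit of displayed RGD. Before coating, the conjugate should be treated with EDTA, purified by pelleting or a sucrose gradient, and dialysed into water. Both coatings should then be matched by recovered virus mass, ideally with a mock-reacted control, and checked for attachment and viability at 24 hours. With those changes, modestly stronger staining on RGD is the reasonable expectation.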